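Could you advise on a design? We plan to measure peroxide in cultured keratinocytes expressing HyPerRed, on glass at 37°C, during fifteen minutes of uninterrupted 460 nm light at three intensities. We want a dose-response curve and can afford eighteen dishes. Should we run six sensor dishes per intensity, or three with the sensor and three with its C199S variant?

Each time you raise the dose to your cells, you also raise the dose to your probe. If the treatment damages the probe, the strongest response can give the weakest reading. Luciferase sensors of DNA damage show this: high peroxide doses suppress their glow, possibly by oxidative interference, although the damage signal is present.

Your counterpart is bleaching by blue light, which could turn the curve upside down. Extra sensor dishes would only make that error more precise.

Choose the second design. In yeast under continuous blue light near sunlight strength, HyPerRed stays level for roughly two minutes and then dims, faster at higher intensity, despite rising peroxide. I can only suspect this in keratinocytes, but C199S doesn't respond to peroxide, so its traces should show how much fading you have. Image both probes identically and normalise each cell to its pre-light value. At every intensity and time point, divide the sensor by the mean of C199S. A smaller decline in the sensor gives a ratio above 1, and those ratios belong on your curve.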